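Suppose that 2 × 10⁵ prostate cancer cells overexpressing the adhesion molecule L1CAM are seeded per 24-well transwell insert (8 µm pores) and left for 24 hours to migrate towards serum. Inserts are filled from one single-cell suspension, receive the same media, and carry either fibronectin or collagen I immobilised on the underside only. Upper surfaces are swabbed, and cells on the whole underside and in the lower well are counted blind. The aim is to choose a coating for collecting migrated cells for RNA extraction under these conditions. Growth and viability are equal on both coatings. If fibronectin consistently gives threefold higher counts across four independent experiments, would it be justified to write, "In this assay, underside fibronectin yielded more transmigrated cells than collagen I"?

So, if fibronectin really delivers more cells through the membrane, we should find more on the underside and in the lower well combined. How could we get a threefold difference if equal numbers had crossed?

My first thought is retention. Cells might cross equally well but drop off collagen, leaving that membrane looking emptier. But you count the lower well too, so those cells stay in the total. Counting the whole underside also deals with cells gathering at the rim on one coating and spreading evenly on the other.

Could they have multiplied faster or survived better after arriving? Growth and viability are equal, so that's out. Unequal loading is hard to credit with one single-cell suspension, and a pipetting error wouldn't favour fibronectin threefold in four independent experiments. Cells left behind by the swab could add to the count, but both upper surfaces are uncoated and treated alike, so that background should shrink the ratio, if anything. Blind counting takes care of wishful scoring.

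Then there's the mechanism. Fibronectin might grip a protrusion emerging from a pore and help pull the cell through, without making it any more motile, and L1CAM might have nothing to do with it. That would matter if you were claiming faster migration or an L1CAM-dependent effect. But a cell helped through by adhesion has still transmigrated, and your sentence only compares yields in this assay. Likewise, the coating may influence gene expression, but that applies to either protein, and you're choosing a way to collect cells under these conditions.

I can't see a credible route to those counts other than more cells crossing. If that is the result, write the sentence as it stands and use fibronectin for the collection.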